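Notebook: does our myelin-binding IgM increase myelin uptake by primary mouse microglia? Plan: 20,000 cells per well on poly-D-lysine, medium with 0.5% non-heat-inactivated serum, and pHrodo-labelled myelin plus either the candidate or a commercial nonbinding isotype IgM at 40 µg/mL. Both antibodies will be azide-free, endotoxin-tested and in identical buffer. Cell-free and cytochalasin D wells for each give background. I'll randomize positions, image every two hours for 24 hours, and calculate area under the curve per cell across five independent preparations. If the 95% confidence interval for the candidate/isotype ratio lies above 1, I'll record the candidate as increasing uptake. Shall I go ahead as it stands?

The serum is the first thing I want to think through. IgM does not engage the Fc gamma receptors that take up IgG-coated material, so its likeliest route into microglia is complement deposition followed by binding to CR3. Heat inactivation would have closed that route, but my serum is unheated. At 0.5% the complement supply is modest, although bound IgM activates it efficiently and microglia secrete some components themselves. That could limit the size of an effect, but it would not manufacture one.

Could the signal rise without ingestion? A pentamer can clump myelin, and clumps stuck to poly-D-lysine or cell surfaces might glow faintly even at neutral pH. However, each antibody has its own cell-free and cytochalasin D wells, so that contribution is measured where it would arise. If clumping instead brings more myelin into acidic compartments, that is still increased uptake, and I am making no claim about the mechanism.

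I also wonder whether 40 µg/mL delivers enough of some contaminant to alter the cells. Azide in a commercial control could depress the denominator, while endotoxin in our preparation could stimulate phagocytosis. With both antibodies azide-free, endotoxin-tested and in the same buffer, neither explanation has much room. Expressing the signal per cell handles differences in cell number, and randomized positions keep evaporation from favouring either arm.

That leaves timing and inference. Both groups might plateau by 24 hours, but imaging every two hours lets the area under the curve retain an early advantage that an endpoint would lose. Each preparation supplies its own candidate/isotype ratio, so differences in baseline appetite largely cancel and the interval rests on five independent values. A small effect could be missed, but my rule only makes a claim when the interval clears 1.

What would clearing 1 actually establish, though? It would show that the two antibodies differ, which could happen because the candidate raises uptake or because the control lowers it. Removing azide deals with one way of depressing the denominator, but leaves the IgM itself, sitting on live phagocytes for 24 hours. Nothing I have listed shows that it is inert. Cytochalasin D cannot settle this, since it blocks basal and stimulated uptake alike, and more preparations would only estimate the same ambiguous ratio more precisely. As written, I risk calling an inactive antibody a stimulator.

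The missing reference is microglia eating myelin with buffer and no antibody, so I will put those wells on every plate before starting. Within each preparation I will calculate candidate/vehicle, isotype/vehicle and candidate/isotype, taking intervals from the log ratios. The first must lie above 1 for me to record increased uptake. The second will expose any suppression by the control, and the third will serve separately to judge whether an increase is specific to our antibody.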